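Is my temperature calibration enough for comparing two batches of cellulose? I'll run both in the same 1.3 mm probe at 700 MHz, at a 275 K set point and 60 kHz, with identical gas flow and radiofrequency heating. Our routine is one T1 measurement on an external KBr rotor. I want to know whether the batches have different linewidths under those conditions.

Yes, it is. The trouble comes when you need true temperatures or temperature slopes. Around these settings, KBr's T1 and shift can give readings about 10 K apart, along with different spans. That varies from lab to lab, so such work calls for checking both on your own probe. Your batches, though, share the probe, set point, spinning, gas flow and radiofrequency heating. Any calibration error applies equally to both and cannot create a linewidth difference. Keep your single measurement, record the settings, and compare the spectra directly.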